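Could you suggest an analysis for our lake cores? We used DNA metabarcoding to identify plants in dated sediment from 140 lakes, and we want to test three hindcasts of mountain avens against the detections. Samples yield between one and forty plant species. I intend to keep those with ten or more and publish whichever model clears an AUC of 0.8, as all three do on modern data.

That rule could reject all three models partly because of where your retained lakes lie. Rich samples, including those without avens, may be concentrated in predicted-suitable country. Removing poor ones then strips out correct absences along with missed presences, so specificity, the true skill statistic (TSS) and AUC can decline as sensitivity and precision climb. Use the cutoff to test your model ranking instead.

1. Set each model's threshold on modern data and leave it fixed. Place each sample in all time slices overlapping its age range.
2. Among non-detections, compare the fractions of rich and poor samples predicted suitable. A larger fraction in rich samples means filtering will reduce specificity. Repeat among detections, where it means sensitivity will increase. This check matters most, because support for the pattern is limited and comes from fossils. If richness is unrelated to suitability, cleaner absences could help.
3. Score all samples, then increase the minimum by one species at a time to ten. Stop sooner if detections or non-detections become scarce. Record counts and prevalence each time, since rising prevalence alone boosts precision, F2 and Sørensen.
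4. Tally true positives (a), false positives (b), false negatives (c) and true negatives (d). Alongside AUC, calculate sensitivity = a/(a+c), specificity = d/(b+d), TSS = sensitivity + specificity − 1, precision = a/(a+b), Sørensen = 2a/(2a+b+c) and F2 = 5a/(5a+b+4c).
5. Rank the models within each cutoff and see whether the order holds. A sliding AUC does not by itself condemn a model or the filter.
6. Give most weight to sensitivity, F2 and Sørensen, as even rich samples can miss a plant. To catch overprediction, inspect modern fit, sediment TSS and AUC, and the scores obtained by predicting avens everywhere.

Finally, confirm that no training range drew on your cores, and be prepared for scores well below the modern ones even before filtering.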